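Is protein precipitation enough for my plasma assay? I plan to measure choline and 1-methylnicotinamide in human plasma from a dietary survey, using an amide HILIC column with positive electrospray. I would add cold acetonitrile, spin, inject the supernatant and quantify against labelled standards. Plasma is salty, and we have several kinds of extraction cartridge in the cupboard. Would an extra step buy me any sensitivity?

Stay with precipitation. Your two analytes settle the question.

Extra preparation does pay for many polar plasma metabolites on an amide column. Sodium elutes as a band that suppresses ionization, and a cation-exchange cleanup on Oasis MCX shrinks the sodium cluster peak more than tenfold while raising most protonated signals. People running amino acids sometimes reject that cleanup by mistake, because the [M+2Na−H]⁺ areas of most amino acids eluting after sodium go up. They should read sodium removal from the cluster peak and keep the cleanup when their targets gain.

You, however, want choline and 1-methylnicotinamide, and that same cleanup loses both almost entirely. A smaller sodium band is no use once the analytes are gone, and labelled standards would be lost along with them.

Add your labelled standards to 100 µL of plasma, precipitate with 300 µL of cold acetonitrile, and centrifuge. Treat the calibrators the same way and quantify from the analyte-to-standard area ratios as you intended. Leave the cartridges in the cupboard and inject the supernatant.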